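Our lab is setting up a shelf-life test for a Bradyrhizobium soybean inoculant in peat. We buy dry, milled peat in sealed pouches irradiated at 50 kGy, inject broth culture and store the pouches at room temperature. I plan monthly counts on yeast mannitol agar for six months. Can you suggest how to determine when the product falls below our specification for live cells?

First make sure the colonies represent your product. Irradiation can leave a few resistant organisms alive in dry material, and your broth gives them water and food. Their descendants could keep the total above specification while Bradyrhizobium declines. I cannot predict whether your peat contains any, so check every lot.

Inject several pouches with sterile broth, incubate them and plate at intervals. If anything grows, autoclave the moist peat in heat-tolerant final containers and test again. Validate the cycle for your pack size, and use the same treatment in production, since heating changes peat chemistry.

During storage, keep replicate pouches containing sterile broth beside the inoculated ones. Plate both sets monthly, including month six, and note the detection limit. Allow ten days or so for slow colonies to develop. Identify representatives of each colony type by strain-specific PCR, then multiply the total per gram of dry peat by the confirmed fraction.

Base the shelf life on the last sampling at which that figure meets specification. If the controls remain blank and the colonies are yours, the ordinary totals will serve.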